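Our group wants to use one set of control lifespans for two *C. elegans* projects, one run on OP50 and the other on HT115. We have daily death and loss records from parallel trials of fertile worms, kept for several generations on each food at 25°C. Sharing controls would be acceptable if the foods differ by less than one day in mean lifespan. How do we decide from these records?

At 25°C, these foods mainly affect deaths before about adult day 10, so their mortality ratio is unlikely to stay constant.

Suppose d of n worms at risk die one day, and a fraction f of those n eat OP50. Under equal risks, OP50's expected deaths are E = df, with variance V = df(1−f)(n−d)/(n−1). Summing over days and trials, with observed deaths O, gives

Z = Σw(O−E)/√(Σw²V).

Logrank sets w = 1. Early terms tend to be positive, while later ones add variance and may turn negative, potentially hiding a two-day difference. Setting w to pooled survival shrinks those later terms. Prespecify this generalized Wilcoxon test, and report logrank alongside it.

Your tolerance, however, concerns mean lifespan, which is the area under the survival curve. No logrank p-value bounds that. Subtract the Kaplan-Meier means and form the approximate 95% interval Δ ± 1.96√(SE₁² + SE₂²), checking that trials agree. Share controls only if the whole interval lies between −1 and +1 day.

Evidence for this timing is limited, so also plot log daily mortality against age.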